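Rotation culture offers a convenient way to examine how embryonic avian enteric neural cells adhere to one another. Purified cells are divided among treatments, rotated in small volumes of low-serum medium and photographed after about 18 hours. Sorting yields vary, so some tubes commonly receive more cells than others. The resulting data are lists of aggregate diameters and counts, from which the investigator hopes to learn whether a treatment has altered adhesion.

Equalise starting density before comparing treatments. A crowded suspension tends to form smaller, much more numerous aggregates, a pattern easily mistaken for weakened adhesion. The poorly adhesive shell of crest cells that develops around each aggregate limits growth, but it does not fix the final size.

Count cells once they have recovered from sorting, and adjust every tube to about 0.3 million cells/ml. For quail, this lies within a plateau of roughly 0.17 to 0.5 million cells/ml, where modest counting errors barely affect diameter. Above it, expect progressively smaller aggregates towards 1.0 million cells/ml. Also match duration, rotation speed and neuronal content, since each influences size.

Where densities must differ, include an untreated control at each. For equal volumes and packing, conservation of these scarcely dividing cells gives:

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³).

Here N is aggregate number, C is starting density, f is the fraction incorporated and d is diameter. At equal incorporation, any shrinkage makes number rise more than proportionally with input.

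Support for this pattern comes from a single laboratory, so locate the plateau with a dilution series of your own cells.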